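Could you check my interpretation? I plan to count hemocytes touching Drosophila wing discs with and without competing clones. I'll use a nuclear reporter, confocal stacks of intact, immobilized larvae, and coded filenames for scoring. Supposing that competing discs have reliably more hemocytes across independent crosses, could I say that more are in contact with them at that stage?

Scorer bias is the obvious concern, but your coded files take care of it.

Counts of cells on a surface also make me ask what came off beforehand, since preparation tends to spare whatever holds on best. With dissected discs, washing can determine the answer. No washing leaves a noisy load of loose hemocytes, three or four gentle 10-minute washes can uncover recruitment, probably because recruits cling harder, and rough washing can erase it. Labs disagree about this, so check it with a wash series if you ever count dissected discs.

That sorting requires a step that carries cells away, and your larvae are intact. Loose and firm cells both remain, and both belong in a claim about contact. So yes, your conclusion would follow. Image as planned, compare the groups across crosses, and report hemocytes in contact per disc.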